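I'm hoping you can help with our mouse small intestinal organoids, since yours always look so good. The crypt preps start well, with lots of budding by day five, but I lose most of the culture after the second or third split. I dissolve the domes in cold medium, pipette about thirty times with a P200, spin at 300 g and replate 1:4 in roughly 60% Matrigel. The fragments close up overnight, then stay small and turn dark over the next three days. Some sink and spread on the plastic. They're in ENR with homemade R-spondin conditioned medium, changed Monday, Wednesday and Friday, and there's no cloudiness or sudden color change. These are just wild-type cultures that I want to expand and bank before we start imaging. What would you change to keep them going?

I'd split more gently first, since thirty P200 strokes probably leaves fragments too small to recover. Try five to ten, checking for crypt-sized pieces, and replate 1:2 before the lumens darken. Add 10 µM Y-27632 for two days.

Sinking suggests dilute gel. Remove all the supernatant, use at least 80% Matrigel on a prewarmed plate, and set the domes upside down for 15 minutes.

My next suspect is weak R-spondin, which can look adequate in fresh preps. At your next split, compare your batch with 500 ng/mL recombinant R-spondin 1, using fresh EGF and Noggin in both. If only recombinant works, replace your batch.

For struggling cultures, add 3 µM CHIR99021 for two or three days. Once they recover, freeze some early vials about three days after splitting.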